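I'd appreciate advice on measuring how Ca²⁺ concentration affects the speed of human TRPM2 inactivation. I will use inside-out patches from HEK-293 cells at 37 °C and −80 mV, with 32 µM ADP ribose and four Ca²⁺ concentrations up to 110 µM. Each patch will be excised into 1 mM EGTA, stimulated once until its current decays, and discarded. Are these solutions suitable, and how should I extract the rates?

These currents arise when Ca²⁺ and ADP ribose open a population of resting channels, which then inactivate while the agonists remain. The decay therefore reports entry into inactivation.

The chelator becomes an issue when you ask whether inactivated human channels can come back. They stay silent in EGTA, whereas ligand-free, Mg²⁺-free 10 mM CDTA can return part of the current, on evidence that is still meager. You stimulate each patch once and discard it, so none of your measurements depends on recovery. EGTA only has to keep the channels closed beforehand, and it does that well.

1. Put 10 µM dioctanoyl-PIP₂ and 200 µM AMP in all bath solutions. These maintain PIP₂ and block endogenous currents that would contaminate the decay.
2. Excise into 1 mM EGTA without agonists and record a baseline. Keep this interval similar across patches, and reject unstable seals.
3. Switch rapidly to 32 µM ADP ribose with the chosen free Ca²⁺ concentration. Make sure that solution exchange is much faster than the decay you want to measure.
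4. Record until the current levels off. Lowering Ca²⁺ slows human TRPM2 inactivation, so allow longer recordings at your lowest concentration.
5. Subtract the baseline and fit the falling phase with I(t) = A exp(−t/τ) + C, where A is the decaying amplitude and C is any remaining current. Inspect the residuals, and use the half-decay time if one exponential fits poorly.
6. Collect several patches per concentration, interleaving conditions across recording days. Plot 1/τ against free Ca²⁺ as the apparent inactivation rate, counting each patch as one observation.

Hold the temperature and voltage constant throughout, so that differences between groups reflect Ca²⁺. Your solutions suit the question, so keep the EGTA and run the experiment as planned.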